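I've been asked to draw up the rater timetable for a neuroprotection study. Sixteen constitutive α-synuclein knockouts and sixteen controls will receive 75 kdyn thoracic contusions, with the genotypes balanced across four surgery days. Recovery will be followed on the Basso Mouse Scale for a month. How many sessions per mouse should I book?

Drift between surgery days would be the obvious concern, but the balancing handles it.

What bothers me is that every session measures the same downstream output. If the manipulation alters how that output is produced, repetition only makes the error more precise. Sugar can similarly cut the carbon dioxide coming from soil organic matter, possibly by changing what microbes respire while decomposition continues.

For us the output is stepping, probably limited by dopamine drive in injured knockouts. They can run two points behind with better axon sparing and normal activity, and we would report harm.

I'll book seven drug-free sessions: baseline and days 1, 3, 7, 14, 21 and 28. On days 7 and 14, both genotypes get another, with the same blinded raters, 15 minutes after the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally. That makes nine, with the extra two testing whether surviving circuits merely lack drive.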